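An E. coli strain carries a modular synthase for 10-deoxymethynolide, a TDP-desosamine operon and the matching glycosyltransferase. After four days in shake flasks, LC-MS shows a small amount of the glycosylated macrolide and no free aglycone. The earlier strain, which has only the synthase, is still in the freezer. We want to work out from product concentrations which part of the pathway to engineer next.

Let A0 be molar aglycone output without the sugar genes. With them, each ring recovered is either glycoside, G, or aglycone, A. Adding those genes can itself collapse output, so write G + A = R × A0.

Conversion is G/(G + A). Shrinking both terms thirtyfold leaves it unchanged, so complete conversion says nothing about R. Grow both strains in matched triplicates, calibrate each compound separately, check recovery and calculate:

R = (G + A)/A0.

When A is zero, restoring output would multiply G by 1/R. This is rough headroom, not a forecast.

If R is near one, improve the synthase. If it is far below one, first inactivate rmlC, wecDE and vioAB where present, since they drain TDP-4-keto-6-deoxy-D-glucose. Keep rmlA and rmlB, which make it. Titre can rise tenfold or more, so also assay tenfold and hundredfold dilutions. Then try extra sugar gene copies, followed by synthase improvements.

The algebra does not explain why output falls. That remains unresolved and the evidence is narrow, so compare absolute G with the parent's after every change.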